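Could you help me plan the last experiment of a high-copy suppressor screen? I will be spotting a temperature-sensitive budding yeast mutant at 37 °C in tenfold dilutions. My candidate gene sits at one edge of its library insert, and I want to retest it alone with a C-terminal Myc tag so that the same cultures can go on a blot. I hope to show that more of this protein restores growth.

Add the full-length, untagged gene, with its native promoter and 3′ UTR, in the same vector. Spot it at 37 °C alongside empty vector, the library plasmid and your Myc construct. Sequence both insert junctions and translate any frame entering the vector to its first stop, noting residues lost and gained.

A vector tail or Myc tag can make a non-suppressing gene rescue. This is known for Sgv1 and worth checking for yours, because both planned plasmids could mislead you together. Credit extra wild-type protein only when the untagged gene rescues comparably.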